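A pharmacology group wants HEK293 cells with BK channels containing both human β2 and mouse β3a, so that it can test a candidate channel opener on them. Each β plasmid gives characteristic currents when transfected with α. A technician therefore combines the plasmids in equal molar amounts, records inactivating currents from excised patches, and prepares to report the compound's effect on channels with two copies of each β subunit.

A quick report could attribute the drug response to a subunit composition that few of the channels have.

Question 1: Why do the separate controls not justify the label?

They do not test competition. In oocytes, equimolar human β2 and mouse β3a cRNAs produce essentially β2-like currents, although β3a is potent alone and inactivates two to three times faster. Informative mixtures there take a 4- to 24-fold β3a excess.

Question 2: What should the technician do first?

The oocyte bias may not carry over to HEK293 cells, so he must measure it. Holding α and β2 constant, he should try β3a at 1, 4, 8, 12 and 24 times the β2 dose, with the same plasmid stocks and cell batch. Comparing slow tails with both controls shows whether that range needs shifting.

Question 3: How does he get from doses to composition?

He writes the effective β2 fraction as p = sQ2/(sQ2 + Q3), for β2 and β3a doses Q2 and Q3. He fits one common s to trypsin recovery curves from every mix under each assembly model, then compares mixing with segregation. Even at p = 0.5, random mixing gives two of each subunit in only three-eighths of fully occupied channels.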